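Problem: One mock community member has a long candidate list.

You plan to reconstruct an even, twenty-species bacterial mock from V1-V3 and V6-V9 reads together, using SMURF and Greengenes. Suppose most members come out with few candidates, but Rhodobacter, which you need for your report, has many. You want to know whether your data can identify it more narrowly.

Action: Rerun each region by itself with unchanged reads, database and filters. In such mocks, joint reconstruction helps on average, but a substantial minority of species resolve better from their stronger region alone.

For all three runs, merge groups by species, remove species under 0.1% and renormalize. Compute exp(Shannon entropy) over the candidate weights from all Rhodobacter groups, and report these three ambiguities beside the joint community profile. Accept the joint list if it ties or beats the lower single-region value. Otherwise, keep that region's list too until Sanger sequencing settles the identity.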